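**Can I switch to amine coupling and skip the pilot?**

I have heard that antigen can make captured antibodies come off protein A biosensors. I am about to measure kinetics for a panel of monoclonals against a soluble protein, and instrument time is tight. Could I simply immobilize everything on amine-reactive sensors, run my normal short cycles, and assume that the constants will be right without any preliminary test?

Coupling is the best bet for affected antibodies, but it still needs a check. It removes the dependence on Fc binding and is a workable way to collect kinetics. It has not been shown to deliver better constants, so you need to see that the falling signal really goes away.

Short cycles will not tell you that. With an affected pair on protein A, the response climbs, levels and only later declines, so an early stop can look like a healthy equilibrium. Subtracting a loaded buffer sensor is insufficient because that sensor lacks the antigen-driven loss.

Only some pairs behave this way, so I would sort the panel before committing to new chemistry:

1. Capture each monoclonal at equal levels on three protein A sensors.
2. Send one into your highest antigen concentration (10–20 µg/mL will serve), one into an unrelated protein and one into buffer. Add a sensor carrying an equal load of unrelated antibody in antigen.
3. Leave them for two hours, running as many in parallel as you can.
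4. Look at the data before subtraction. When the cognate pair is the only one falling faster than buffer, treat it as affected. A trace that passes below the buffer sensor confirms release.
5. Couple those antibodies to amine-reactive sensors and repeat the same long antigen dip beside a coupled buffer reference. Go on to kinetics once you have seen that the fall is gone.

Resist saving time by testing one representative, because even antibodies of one subclass against one target can differ. Staying on capture with brief, low-concentration associations is worth trying when you have no alternative, but it may only make the bias harder to see.

Keep protein A and standard referencing for everything that passes, and spend your coupling effort, including the confirmation run, on the remainder.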